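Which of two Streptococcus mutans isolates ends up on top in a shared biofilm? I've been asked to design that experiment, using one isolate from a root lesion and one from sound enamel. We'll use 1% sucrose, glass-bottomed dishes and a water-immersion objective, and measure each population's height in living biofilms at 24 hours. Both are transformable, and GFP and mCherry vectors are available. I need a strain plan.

Refractive mismatch is the usual objection to confocal heights, but water immersion into an aqueous sample largely answers it.

The harder issue is that I'll be measuring engineered stand-ins and drawing conclusions about the originals. That works only if the engineering leaves the measured trait alone, and the same change can be silent in one background and conspicuous in another. Here, a vector that heaps up a normally flat isolate could lift it above its partner, and I'd write that it naturally occupies the upper layer.

Clinical S. mutans isolates can differ in just this way: an mCherry construct aggregates one, yet leaves another's structure as it was. With so little evidence I can't say how often, or why, and I can't assume GFP is innocent. Matching growth and biomass won't tell me where the cells sit.

So I need four strains, each isolate with each reporter. I'll image them unmixed, next to the two parents, using the same spectrally separate counterstain, five sites per dish and three independent runs. The parents set the standard for thickness, coverage and aggregate size, and a consistent departure beyond replicate variation disqualifies a strain. I'll mix only a qualifying green and red pair, and if there isn't one, I'll change the reporter or vector.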